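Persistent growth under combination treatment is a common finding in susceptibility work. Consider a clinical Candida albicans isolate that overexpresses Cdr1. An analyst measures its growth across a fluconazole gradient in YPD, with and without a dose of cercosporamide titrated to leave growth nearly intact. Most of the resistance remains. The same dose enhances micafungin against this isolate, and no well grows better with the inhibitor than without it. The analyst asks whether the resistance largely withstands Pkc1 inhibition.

A negative inhibitor result must be read in light of the partner drug. When that drug is terbinafine, cercosporamide can conceal a real role for Pkc1 and has been reported to protect hypersensitive mutants. Staurosporine is the appropriate choice in that circumstance.

Here the partner is fluconazole. Although it also blocks ergosterol synthesis, it is compatible with cercosporamide. The micafungin control shows that the inhibitor is active in these cells, and the wells give no sign of antagonism. The ordinary interpretation therefore applies, and the assay need not be repeated with a different compound.

The analyst should subtract the blank, express each reading as a fraction of the matching fluconazole-free control, and report the lowest concentration reducing growth by 80% in each series. The conclusion is that this isolate retains much of its fluconazole resistance under Pkc1 inhibition. That is biologically reasonable, because Cdr1 pumps fluconazole out of the cell, and resistance of this kind can persist when Pkc1 is inhibited. The statement should be confined to the isolate, drug and medium tested.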